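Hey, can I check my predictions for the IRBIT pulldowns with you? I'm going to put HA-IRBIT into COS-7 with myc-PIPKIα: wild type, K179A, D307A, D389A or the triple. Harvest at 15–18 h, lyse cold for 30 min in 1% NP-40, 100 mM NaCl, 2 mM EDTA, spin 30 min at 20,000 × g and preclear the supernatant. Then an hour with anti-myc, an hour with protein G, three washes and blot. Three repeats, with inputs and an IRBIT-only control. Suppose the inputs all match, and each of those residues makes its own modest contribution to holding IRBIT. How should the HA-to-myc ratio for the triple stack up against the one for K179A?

I'm starting from what the ratio measures, which is how much IRBIT survives the washes per unit of captured kinase. If each residue contributes some binding energy, losing all three should cost more than losing K179 alone. Independent energies add, so their effects on affinity multiply. As a rough illustration, three twofold losses would weaken binding eightfold, against twofold for K179A.

Could something put a floor under the HA signal and hide that difference? IRBIT might stick to the beads, and at about 60 kDa it runs fairly near the antibody heavy chain. Either could leave a signal with no real binding at all. But the IRBIT-only control shows me that background, and it would erase the ranking only if K179A were already down at that level. With one modest contribution missing, I'd expect K179A to stay well above it.

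I also wonder whether mutant kinase could pair with endogenous wild-type kinase and bring IRBIT down indirectly. That would need enough endogenous protein to partner a substantial share of the tagged kinase. With transient overexpression in COS-7, it should be a small minority, adding a faint residual band at most.

Then there's the EDTA. These are catalytic residues involved in handling ATP and magnesium, so if they held IRBIT only through bound metal or nucleotide, chelation could flatten the differences. Nothing given points to such a bridge, though, and direct side-chain contacts should survive this cold, mild, fairly low-salt buffer.

On your assumptions, I'd expect the triple to give a clearly lower HA-to-myc ratio than K179A, with wild type highest, the singles modestly reduced and the triple lowest, possibly near background. I wouldn't predict an exact fold difference, because recovery after washing isn't proportional to affinity, but the order should hold.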